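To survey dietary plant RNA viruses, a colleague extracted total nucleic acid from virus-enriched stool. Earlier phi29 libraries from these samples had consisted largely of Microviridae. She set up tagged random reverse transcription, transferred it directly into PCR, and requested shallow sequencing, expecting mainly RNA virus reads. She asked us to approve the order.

Budget for Microviridae to dominate again. This workflow, sequence-independent single-primer amplification, recovers single-stranded DNA without a separate second-strand step, possibly because reverse transcriptase copies DNA and leftover primer adds the second tag. Leaving out phi29 neither reliably reduces their share nor reveals whether it was artificial. Results vary between labs, so sequence a few samples first and map against both gut phage and RNA virus references. Then divide the plant virus reads needed by their observed fraction of all reads to set the depth.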